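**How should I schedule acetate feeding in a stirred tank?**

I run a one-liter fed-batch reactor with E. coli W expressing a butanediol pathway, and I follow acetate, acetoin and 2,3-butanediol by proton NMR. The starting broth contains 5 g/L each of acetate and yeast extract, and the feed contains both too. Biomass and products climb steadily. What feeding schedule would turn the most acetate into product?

**Best answer**

Change the broth and feed before tuning the schedule. Your rising product signals may come almost entirely from yeast extract. A run without acetate would reveal that, but would do nothing to improve conversion.

Start with mineral medium containing trace metals, 5 g/L acetate and 0.88 g/L aspartate. Include thiamine, nicotinic acid, pantothenate, pyridoxine, riboflavin, biotin and folate, because going without vitamins can cost about half your reactor yield. Use a host lacking ldhA and adhE if possible, however well you aerate.

Passage the inoculum twice in this medium, then transfer washed, exponentially growing cells to OD600 0.5. Hold 30°C and pH 7. As acetate runs low, pulse it back to 4 g/L. Feed only acetate, since aspartate is needed just at the start.

Run a matching vessel without acetate. Sum both products, subtract that vessel's total and divide by the mass of acetate consumed. Expect roughly 0.07–0.09 g/g.

The carbon source has not been confirmed by isotope tracing, so check that product keeps accumulating after aspartate disappears.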